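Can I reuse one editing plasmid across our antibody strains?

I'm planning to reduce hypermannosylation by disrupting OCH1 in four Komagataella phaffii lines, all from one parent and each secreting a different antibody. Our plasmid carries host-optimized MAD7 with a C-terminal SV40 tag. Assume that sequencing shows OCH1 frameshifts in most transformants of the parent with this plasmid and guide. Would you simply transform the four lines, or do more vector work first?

People usually keep whichever nuclear localization signal came with the vector, and with MAD7 that habit can waste most of the attainable editing. On a human-codon gene in this yeast, SV40 gives GUT1 knockouts at around a tenth or less of the rate reached with the signal from the native Set7 protein.

Your premise, however, is that most transformants already have frameshifts at the very site you want. That leaves little for a different signal to recover. It also fits your choice of gene, since SV40 can outperform Set7 on host-optimized MAD7. A swap could actually leave you with fewer colonies and no mutants.

I would follow the ordinary routine. Use the same plasmid and guide in each line, pick a modest set of colonies, and include small ones, because loss of OCH1 can slow growth. Sequence each candidate, as MAD7 also produces in-frame changes that may leave a working protein, and take the frameshifted clones on to glycan analysis.

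Keep your SV40 construct and transform all four lines.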